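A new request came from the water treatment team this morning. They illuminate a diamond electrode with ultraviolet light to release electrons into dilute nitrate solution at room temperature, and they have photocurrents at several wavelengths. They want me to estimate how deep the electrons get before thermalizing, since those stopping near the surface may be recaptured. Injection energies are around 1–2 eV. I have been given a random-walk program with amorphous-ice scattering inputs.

Loading liquid-water elastic mean free paths, with their corresponding angular data, comes first. I'll compute σ_el = 1/(nλ_el) for n = 33.4 nm⁻³ and choose θ from the cumulative (dσ/dΩ)sin θ. The ice inputs redirect electrons too little, which would exaggerate depth and therefore escape, and no constant correction works across energies.

Evidence from different laboratories is uneven, so before quoting depths I'll test against independent photoinjection distances below 2.5 eV and also the radiolysis separation, around 7–8 nm root-mean-square for 8–14 eV electrons.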